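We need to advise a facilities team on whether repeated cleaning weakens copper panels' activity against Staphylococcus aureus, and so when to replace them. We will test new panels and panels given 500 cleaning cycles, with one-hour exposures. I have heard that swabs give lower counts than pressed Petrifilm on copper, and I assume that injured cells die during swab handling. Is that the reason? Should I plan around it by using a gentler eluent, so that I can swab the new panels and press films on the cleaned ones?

The effect is real for at least some S. aureus strains, often amounting to hundreds of times, so do plan around it. Your explanation is possible but has not been demonstrated. Swabs might instead release fewer cells or carry over copper that goes on killing, and dilution scaling or detection limits could contribute. You therefore cannot rely on a gentler eluent to close the gap, or assume films give the true count.

Under your design, unchanged panels could appear to lose several logs of activity and be replaced needlessly. Agreement on steel would not protect you, and the copper ratio varies too much to correct for.

Sample new and cleaned panels identically. Spread 100 µL on separate 20 cm² areas of each, and of steel, and recover at one hour. Calculate R = log10(steel count/copper count), then take R(new) − R(cleaned) as the loss. Report zeros as below detection, remembering that two such results cannot show equal activity. If you add a second method, calculate its loss separately.

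Use films throughout this test, and base the replacement advice on that labelled comparison.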